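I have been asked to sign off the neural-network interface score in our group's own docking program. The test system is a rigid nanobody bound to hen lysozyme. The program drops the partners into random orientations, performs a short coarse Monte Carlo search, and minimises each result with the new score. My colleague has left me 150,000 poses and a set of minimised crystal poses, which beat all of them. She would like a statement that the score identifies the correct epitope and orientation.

Changing the program and score leaves the usual asymmetry intact. Our crystal poses were handed their basin, whereas each short search explored only its landing site. A better-scoring epitope could be missing altogether, and reminimising her top clusters would never show it.

I need to generate rivals by rigid-body replica exchange at the coarse stage. I will tune three temperatures from mostly bound to mostly unbound, aiming for about 25% swap acceptance, and add a loose separation restraint to stop drifting. Then I will run four independent simulations of five million steps, attempting swaps and saving every 1,000. After removing the hottest level and clashing poses, I will refine everything left, alongside 1,000 identically treated native placements of the same monomers.

A clearly deeper wrong basin fails the score. I will give a provisional pass only if replicas repeatedly bind and unbind, the runs populate the same regions, and the native stays clearly lowest. Otherwise the result is inconclusive. Experience with this recipe comes from older Rosetta energies, so I must recalibrate its score cutoffs and watch those diagnostics closely.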